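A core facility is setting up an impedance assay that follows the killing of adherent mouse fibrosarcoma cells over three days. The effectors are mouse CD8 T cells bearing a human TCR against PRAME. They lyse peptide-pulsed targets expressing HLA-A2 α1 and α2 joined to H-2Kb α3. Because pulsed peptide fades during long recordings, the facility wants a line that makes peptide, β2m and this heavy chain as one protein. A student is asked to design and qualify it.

A killing trace reports recognition, and a peptide can be tethered to its presenting molecule without being recognized at all.

**Question 1. Why not copy a standard single-chain trimer?**

Standard designs accommodate the linker with Y84A or trap it with a disulfide to Y84C. In the A2/Kb chimera with mouse β2m, either can fail to stimulate a working TCR. The targets would keep growing, and the trace would wrongly suggest inactive effectors. Mouse β2m may destabilize the human domains, or the substitutions may disturb presentation. Changing the instrument solves neither problem.

**Question 2. What should the student build?**

The best-supported choice combines human β2m, unchanged tyrosine 84 and H74L, numbered on the mature heavy chain. The protein begins with the human β2m leader and runs directly into the epitope. Next come a 15-residue glycine-serine linker lacking cysteine, mature human β2m, a 20-residue glycine-serine linker and the chimeric heavy chain with its membrane anchor. A second version carries an irrelevant epitope. Support for this design is limited, and it is not known which feature matters, so each epitope needs testing.

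**Question 3. How is the line qualified?**

The student first confirms the effectors on pulsed cells bearing the untethered heavy chain, pretreated with IFN-γ if HLA is low. Human β2m staining then establishes that both trimers reach the surface. The deciding test is killing and cytokine release against the PRAME trimer but not its control, with undiluted supernatant included to catch weak signals. If that fails, β2m species and groove substitutions are varied separately and judged by specific response.

A nearly nonbinding TCR reveals whether abundant antigen makes this line too easy to kill. Any later animal work requires comparing engineered and parental growth in A2/Kb transgenic mice. None of these checks demonstrates natural PRAME processing.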